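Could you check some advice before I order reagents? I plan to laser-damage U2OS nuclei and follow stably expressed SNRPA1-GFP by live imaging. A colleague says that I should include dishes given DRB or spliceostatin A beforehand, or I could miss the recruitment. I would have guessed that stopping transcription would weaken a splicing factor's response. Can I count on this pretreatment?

Yes. In these cells either drug reveals SNRPA1-GFP recruitment, whereas the untreated stable line shows little or none. Blocking transcription makes this stripe stronger.

Give 50 μM DRB or 100 nM spliceostatin A for one full hour, then irradiate alongside vehicle and GFP-only controls at matching laser settings. If you see nothing, transient expression at about two to four times the stable level also brings out a stripe.

This shows that the fusion can accumulate, without establishing what the native protein normally does. Order both drugs, and describe any stripe that needs them as inhibitor-dependent.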